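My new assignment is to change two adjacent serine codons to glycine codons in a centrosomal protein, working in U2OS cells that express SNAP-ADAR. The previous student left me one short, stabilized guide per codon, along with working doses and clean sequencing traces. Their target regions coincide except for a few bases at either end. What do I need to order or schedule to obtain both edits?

I probably need no new design. These guides seem to edit and move on, so sharing a footprint need not make them rivals, and staggering would add work on an untested assumption. I will transfect both in one mix at their working doses.

Since the evidence is slim, I will also pair each with a distant, enzyme-recruiting guide at equal total dose and compare G/(A+G) at each site. I will stagger or redesign only if my two guides do worse together than with that distant partner.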